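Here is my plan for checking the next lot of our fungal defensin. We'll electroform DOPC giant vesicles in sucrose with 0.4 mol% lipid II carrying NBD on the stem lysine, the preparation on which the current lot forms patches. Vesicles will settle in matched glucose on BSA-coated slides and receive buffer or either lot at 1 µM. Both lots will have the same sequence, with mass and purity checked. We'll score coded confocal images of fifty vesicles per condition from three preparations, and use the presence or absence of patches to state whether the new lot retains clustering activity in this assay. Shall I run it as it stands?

The claim here is narrow: whether the new lot makes patches under conditions in which the current lot already does. I need to see whether anything could make that comparison misleading.

The NBD label is my first thought, since modifying the stem lysine could interfere with binding or assembly. But the current lot forms patches with this very probe, so the label evidently permits the behavior being scored. The same observation answers my concerns about neutral DOPC and the low lipid II fraction. Divalent cations can influence how some defensins assemble, and sugar solutions supply few of them, yet this preparation already supports clustering. If conditions drifted on the day, the current lot running alongside would reveal it.

Could patches appear without active peptide? Probe aggregation, electroformation damage or contact with the slide might produce bright spots, but the buffer condition would show those too. DOPC is fluid at room temperature and has little reason to separate into domains, while matched glucose and BSA limit osmotic stress and adhesion.

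Then I consider the peptide itself. Matching sequence, mass and purity does not prove correct disulfide pairing. However, if misfolding abolished clustering, that would be a real failure of the lot, which is what this assay should detect. A single concentration could miss a modest loss of potency, but the stated conclusion makes no claim about equal potency or antibacterial activity. Fifty coded vesicles per condition, drawn from three preparations, should be enough to distinguish presence from absence without much room for observer bias.

I find no risk that survives the design and the existing positive result, and I'm confident the comparison can support the intended statement. Yes, I would run it as it stands.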